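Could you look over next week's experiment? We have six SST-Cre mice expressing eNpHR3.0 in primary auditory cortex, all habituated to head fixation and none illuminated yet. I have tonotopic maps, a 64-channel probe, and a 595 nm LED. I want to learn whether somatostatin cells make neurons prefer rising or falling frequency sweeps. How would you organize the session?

Protect the cortex while choosing your intensity. Inhibition stabilizes recurrent excitation, and removing too much can abolish sound responses and cause irreversible bursting. One bright calibration series could therefore compromise every later trial and hide your effect.

Record spontaneous activity and reference sounds before switching on the LED. Then deliver brief pulses in silence, working upward from very dim. Keep the first setting that clearly increases firing. Aim for 100 × (on − off)/off of 25–100%, and trust that figure over the power meter, since brightness is not silencing strength.

Play sweeps at 5–40 octaves/s, lighting interleaved trials from 500 ms before onset to 300 ms after offset. Subtract each condition's own 200 ms presound baseline, zero any negatives, and compare |U − D|/(U + D), where U and D are upward and downward responses.

The lasting disruption is unquantified, and labs report different outcomes with bright light. Check yours by repeating the light-off reference after calibration and at the close. Persistent changes in rate, bursting, or responses would make a null inconclusive.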